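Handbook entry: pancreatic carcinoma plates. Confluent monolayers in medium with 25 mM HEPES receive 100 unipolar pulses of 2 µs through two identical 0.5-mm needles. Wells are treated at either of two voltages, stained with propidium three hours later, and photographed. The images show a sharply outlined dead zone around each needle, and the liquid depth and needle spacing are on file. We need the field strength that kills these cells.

The edge of a dead zone marks where the field was just lethal, so a simulation can convert its position into a threshold. That conversion can fail when pulses of about 100 µs or longer coat a thin cathode with gas, or when overnight detachment and regrowth shrink the lesion. These pulses last 2 µs and staining is at three hours, so keep the matched needles and analyze as usual.

1. Simulate the needles, well, and liquid depth at 1 V. Read the field 5 µm above the bottom, where the cells lie.
2. Measure the radius r from the anode center, perpendicular to the line between the needles. Cells can peel near the cathode.
3. Multiply the simulated field per volt at r by the applied voltage, because field scales with voltage.
4. Report this threshold with the pulse duration, number, and rate, since it depends on all three.
5. Compare the two voltages, which should give different radii but one threshold. Results vary among labs, so this check matters.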